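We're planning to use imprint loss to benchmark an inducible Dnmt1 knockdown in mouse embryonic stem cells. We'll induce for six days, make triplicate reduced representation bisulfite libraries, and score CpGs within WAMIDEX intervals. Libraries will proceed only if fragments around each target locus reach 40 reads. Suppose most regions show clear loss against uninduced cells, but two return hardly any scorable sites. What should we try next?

Most people would blame shallow sequencing, but your depth requirement means that there will be well-read fragments around those loci.

I'd look at the step where measurements are excluded on a single yes-or-no property. Whenever some real cases lack that property, their removal looks like an absence of evidence. It happens with protein complexes, where accepting only partners that capture each other in both directions excludes true subunits.

Your property is overlap with a catalogue whose intervals can split a differentially methylated region or stop short of its end. If the sequenced fragments fall in the omitted DNA, you can lose nearly the whole signal and write off two responsive loci.

Before ordering more reads, return to the unfiltered calls and plot the gaps and 1–2 kb flanks. Look for adjoining CpGs near 50% without induction and severely reduced with it, across replicates. Knockdown lowers methylation widely, so that starting level matters, and allele-specific confirmation is worthwhile. Merge or extend only as far as the pattern runs, then rescore every sample with those boundaries. Call a locus unassessable only if this search also comes up empty.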